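A wastewater microbiologist naturally assumes that dissolved carbon disappearing from a sludge flask has been metabolised. With some polymers much of it has not, and has probably stuck to solids or glass. A figure that responds to several processes overstates any one of them, and extra flasks only repeat the bias.

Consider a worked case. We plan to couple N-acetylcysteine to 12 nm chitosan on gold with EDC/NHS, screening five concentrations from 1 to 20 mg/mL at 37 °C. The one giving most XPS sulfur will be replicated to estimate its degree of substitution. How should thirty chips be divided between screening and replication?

Like vanished carbon, retained sulfur has more than one destination: the polymer or the gold. Excess thiol apparently displaces the film as it binds the metal. The screen may therefore select a ruined coating, whose replicates would give a precise overestimate.

Spend chips on integrity first. Allot 21 to triplicates of the five concentrations, a buffer-only control and an EDC/NHS-only control. Reject conditions that are thinner than the buffer control by ellipsometry, show gold well above 0.4 atomic percent, or contain thiolate at 162 eV. Thinning and gold exposure come first, so absent thiolate clears nothing. Use the remaining nine chips at the lowest undamaging concentration where 164 eV sulfur reaches its plateau.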